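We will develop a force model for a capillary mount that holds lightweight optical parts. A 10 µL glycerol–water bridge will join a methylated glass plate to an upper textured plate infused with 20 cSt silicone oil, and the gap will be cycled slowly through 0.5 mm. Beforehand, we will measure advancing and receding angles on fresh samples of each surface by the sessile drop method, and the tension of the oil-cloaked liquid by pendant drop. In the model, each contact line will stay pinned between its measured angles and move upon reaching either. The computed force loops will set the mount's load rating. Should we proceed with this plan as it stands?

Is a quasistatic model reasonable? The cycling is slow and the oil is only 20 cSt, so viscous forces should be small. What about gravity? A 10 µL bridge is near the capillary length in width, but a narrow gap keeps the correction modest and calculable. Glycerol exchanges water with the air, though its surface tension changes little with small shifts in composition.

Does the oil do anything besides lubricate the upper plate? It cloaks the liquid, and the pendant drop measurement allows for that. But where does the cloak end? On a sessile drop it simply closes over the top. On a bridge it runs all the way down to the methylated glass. So oil can reach the lower contact line, which a drop on fresh glass would never reveal.

Would that make the glass slippery? The upper plate is slippery because its texture holds a continuous film. Plain glass has no such texture. Oil might coat it anyway, or gather in a rim that itself pins.

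I cannot reason my way to which. It has been found experimentally that oil makes methylated glass pin more in this arrangement. Its angle range roughly doubles, and the angle changes steadily with gap, with no advancing or receding plateaus. The glass line hardly moves while the infused end slides. That knowledge covers few materials, so your own glass needs checking.

What check would show it? Inflate and deflate a drop on the glass, dry and then after oil has reached its edge. A wider range means added pinning. A narrower one would mean your coating sustains a lubricating film. An unchanged range may only mean that no oil arrived, which dyed oil would reveal.

I would not proceed with the fresh glass angles. Expect the wider range, and track angle and radius at both ends of the assembled bridge through the full 0.5 mm cycle, with the infused plate on top. Build the force loops and the load rating from those measurements.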